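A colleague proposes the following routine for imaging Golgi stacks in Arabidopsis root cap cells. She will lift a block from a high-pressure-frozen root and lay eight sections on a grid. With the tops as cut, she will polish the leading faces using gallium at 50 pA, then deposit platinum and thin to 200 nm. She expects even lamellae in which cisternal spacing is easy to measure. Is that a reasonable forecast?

I would expect streaks along the beam direction, known as curtains. A very light polish sounds safe, but on bare-topped root sections it does not reduce them enough. These sections get a gap-free protective layer and very little curtaining from the three steps below, which she should try together. The settings suit sections about 5 µm thick on silver-coated film.

1. Cap the tops with organometallic platinum for 20 seconds, with the gas injector perpendicular to the grid.
2. Turn the grid perpendicular to the ion beam and polish each face with a cleaning cross-section at 30 kV, 1 nA and 4 µm z-depth.
3. Go back to the 10° milling angle and coat the faces for 60 seconds before thinning.

Not every lab gets the same result, and her eight sections offer a convenient check. She can polish four at 1 nA, cap the grid, polish the remaining four identically, and finish them all alike. Someone unaware of the order should grade gaps and streaks by cryo-TEM. If capping first wins, she should make it her routine.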